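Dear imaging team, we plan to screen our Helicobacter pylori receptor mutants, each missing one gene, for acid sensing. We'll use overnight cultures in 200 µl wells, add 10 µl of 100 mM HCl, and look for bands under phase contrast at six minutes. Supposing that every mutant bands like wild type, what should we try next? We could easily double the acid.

Your screen asks only whether the end product appears once a single part has gone. Wherever something else can make that product, a real loss goes unseen. Protein chemists meet this when engineering bacteria to insert phosphoserine: in strains lacking the termination factor RF1, ordinary amino acids fill in when insertion fails, so yield stays high while the protein lacks phosphate.

Your bands could likewise be supplied by a second receptor, and you would discard a true sensor. More acid would not resolve that. Your dose already mixes to 4.8 mM and can lower broth pH by about two units. This is probably why band assays can also accuse the wrong receptor: a mutant may make no band yet flee a gradient at least as well as wild type.

Please bring combined deletions along with the singles. We'll use a needle to release 50 mM HCl at about 0.4 picolitres per minute into 270 µl, so that bulk pH stays put, and take at least three 30-second movies per strain. Wild type should clear in about ten seconds. If two singles escape but their motile double mutant doesn't, those receptors back each other up.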